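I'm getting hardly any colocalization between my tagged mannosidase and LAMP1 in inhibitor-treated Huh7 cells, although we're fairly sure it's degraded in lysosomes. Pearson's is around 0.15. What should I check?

Check which inhibitor you used first. Bafilomycin, chloroquine and ammonium chloride disturb Golgi and endosomal trafficking, so the protein may be spared without ever reaching lysosomes. After long bafilomycin treatment it may sit in the Golgi itself, which a GM130 costain will show. In order, I'd try the following.

1. Switch to 100 µM leupeptin plus 10 µg/mL each of E-64d and pepstatin A for 16 to 24 hours, which preserves cargo while allowing delivery. Blot in parallel to confirm accumulation.
2. Consider whether the tag survives. GFP is quenched in live acidic lysosomes, small epitopes are readily clipped, and a cytosolic tag can be lost separately from the enzyme. Try an antibody to the luminal domain or a luminal mCherry, remembering that lysosomal mCherry may be a cleaved remnant.
3. Look beyond Pearson's. A bright Golgi pool dominates it, and luminal cargo sits inside LAMP1 rings rather than on them. Measure the fraction of signal within filled LAMP1 masks, excluding the Golgi, against vehicle. You can do this today on your existing images.
4. Check the staining and expression. Use paraformaldehyde with 0.1% saponin, since Triton can weaken LAMP1 staining, and score low expressers, because excess enzyme backs up in the ER.

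The parallel blot is the quickest discriminator. With protease inhibitors, accumulation without puncta points to detection. Your fallback is then to isolate lysosomes without bafilomycin, with and without protease inhibitors, and blot for the enzyme and small fragments. If nothing accumulates, digestion may just be incompletely blocked, but test 10 µM MG132 for 6 hours and check the medium for shed enzyme.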